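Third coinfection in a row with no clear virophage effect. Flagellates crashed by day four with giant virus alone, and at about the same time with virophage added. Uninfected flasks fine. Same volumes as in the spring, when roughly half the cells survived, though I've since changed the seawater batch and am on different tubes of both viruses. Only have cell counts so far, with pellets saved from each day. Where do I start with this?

Start with the new virus tubes, since equal volumes need not mean equal doses. Either the virophage is weak or the giant virus is stronger. Check whether the virophage tube was frozen, as mavirus-like particles may lose infectivity while still registering by qPCR. Coinfected cells generally still die, so protection fades when most are infected in the first round. Healthy controls make seawater less likely.

Run qPCR for both viruses on the stocks and saved pellets:

- If virophage stays flat or absent, try a spring tube, preferably never frozen, or regrow it. If you have cells carrying it integrated, infecting them with giant virus can supply fresh stock.
- If virophage rises but cells crash, lower the giant virus dose.

Next, titre the giant virus by endpoint dilution and test 0.01, 0.1 and 1 infectious units per cell, each with no virophage, your usual amount and tenfold more. Save supernatants too, as pellets miss released virus. If protection still fails, compare seawater batches.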